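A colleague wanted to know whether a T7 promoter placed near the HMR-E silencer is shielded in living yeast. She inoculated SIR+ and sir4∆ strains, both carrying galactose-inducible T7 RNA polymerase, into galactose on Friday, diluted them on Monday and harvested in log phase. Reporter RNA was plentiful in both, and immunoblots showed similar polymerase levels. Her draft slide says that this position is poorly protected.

The slide is premature. Matching polymerase levels do not address the weekend of exposure, during which even a strongly protected promoter can become leaky. Her samples describe long-term escape.

She should repeat the experiment with galactose-free starters in 2% raffinose, adding 2% galactose at OD600 0.7. RNA taken beforehand and at 0.5, 1, 2, 4 and 8 hours will show any initial barrier. Protection is the control-normalized sir4∆ signal over the control-normalized SIR+ signal. The slide should give that ratio and its time, around two hours if sir4∆ is well induced by then.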